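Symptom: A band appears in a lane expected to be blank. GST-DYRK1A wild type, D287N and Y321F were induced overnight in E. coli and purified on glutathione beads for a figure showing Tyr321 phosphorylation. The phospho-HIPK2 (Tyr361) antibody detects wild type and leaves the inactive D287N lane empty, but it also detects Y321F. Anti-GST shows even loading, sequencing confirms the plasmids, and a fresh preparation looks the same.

Likely cause: The antibody is probably binding other autophosphorylated tyrosines. Resemblance to the HIPK2 epitope and a history of use on DYRK1A do not make it specific for Tyr321. D287N conceals the problem because it removes autophosphorylation at every position together.

Action: Treat this reagent as not site-specific for your preparation. Further repeats will not change that. Screen other antibodies on the same three proteins, with a general phosphotyrosine blot in parallel. Accept a candidate for Tyr321 only if it detects wild type and misses both mutants while Y321F still carries phosphotyrosine. If none passes, use tandem mass spectrometry to locate the phosphate.

Caution: Do not subtract the Y321F band from wild type to recover a Tyr321 signal. The substitution can change kinase activity and hence phosphorylation elsewhere. How much of the wild-type band comes from other sites is unknown.

Reporting: Present the existing figure as evidence of tyrosine autophosphorylation at unidentified residues, with the antibody named. Cite the independent mapping of Tyr321 separately.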